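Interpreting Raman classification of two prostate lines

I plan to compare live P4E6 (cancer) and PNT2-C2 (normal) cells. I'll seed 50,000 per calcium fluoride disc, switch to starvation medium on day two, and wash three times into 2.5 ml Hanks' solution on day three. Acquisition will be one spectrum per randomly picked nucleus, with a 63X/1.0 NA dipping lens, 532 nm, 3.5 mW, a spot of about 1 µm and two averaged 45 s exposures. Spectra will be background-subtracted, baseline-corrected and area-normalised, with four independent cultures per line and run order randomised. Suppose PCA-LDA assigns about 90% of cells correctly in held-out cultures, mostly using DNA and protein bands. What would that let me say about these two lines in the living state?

Your cells each receive about 0.3 J of green light through a tiny spot, so injury deserves consideration. Water and unpigmented nuclei absorb very little at 532 nm, and heating should be roughly a degree or less. Photochemical stress is more plausible, and equal exposure would not cancel it if one line were more sensitive. To create your classification, though, it would have to alter bulk DNA and protein signals within 90 seconds, consistently and differently in the two lines. Each cell is measured only once, and lesions sufficient to harm it later generally affect a tiny fraction of those molecules. Existing differences in composition are much the likelier source. Comparing the first and second exposures, if saved separately, would reveal any substantial drift.

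The shared optics and Hanks' solution might also cancel imperfectly, because a flatter cell contributes less nuclear signal relative to its surroundings. Background subtraction and area normalisation remove much of this, and discrimination through DNA and protein bands argues against a mainly background effect. Those bands still represent relative composition, so they cannot give absolute DNA content.

The lines also differ in donor, immortalisation and usually growth medium, and starvation need not leave them with identical cell-cycle distributions. These differences could be as large as any due to malignancy. They limit the explanation you can give, while leaving the distinction between the cultures real.

You could therefore say that live P4E6 and PNT2-C2 cells, serum-starved and measured in Hanks' solution, have reproducibly different nuclear-region Raman spectra, allowing about 90% correct assignment in independent cultures, mainly through relative nucleic acid and protein signals. That reading stands as a comparison of these two lines. It would not establish a general cancer signature or show that the cells remain unharmed afterwards.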